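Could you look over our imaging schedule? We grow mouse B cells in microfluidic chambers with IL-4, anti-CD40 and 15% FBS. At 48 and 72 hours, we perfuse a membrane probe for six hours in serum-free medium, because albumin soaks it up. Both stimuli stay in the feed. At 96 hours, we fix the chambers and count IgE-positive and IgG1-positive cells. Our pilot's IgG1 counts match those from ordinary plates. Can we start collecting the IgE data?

First add corticosterone at 100 ng/mL to both probe perfusions. Serum glucocorticoids promote IgE switching, and flushing them out for two six-hour stretches is enough to depress it. IgG1 hardly responds, so your pilot cannot vouch for IgE. The steroid restores that support without introducing protein to trap your probe.

Run cells from each mouse in chambers receiving serum throughout, your present feed, or the supplemented feed, with equal flow and solvent. The dose is only a starting point, particularly in a chip, so adjust it until IgE matches the serum chambers.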